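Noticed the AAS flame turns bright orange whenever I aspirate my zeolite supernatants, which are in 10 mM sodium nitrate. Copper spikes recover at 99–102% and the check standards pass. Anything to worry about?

No, that's normal. The orange is sodium emission at 589 nm, and 10 mM sodium nitrate contains about 230 mg/L of sodium, far more than it takes to colour a flame. Copper is measured at 324.8 nm, so the monochromator rejects the orange light, and the instrument also separates the modulated lamp signal from steady flame emission. Your 99–102% recoveries show that the matrix isn't affecting sensitivity, and the check standards show that the calibration is holding.

Carry on as you are. Just aspirate deionised water for five minutes or so before shutting down, so that salt doesn't dry in the nebuliser or burner slot.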